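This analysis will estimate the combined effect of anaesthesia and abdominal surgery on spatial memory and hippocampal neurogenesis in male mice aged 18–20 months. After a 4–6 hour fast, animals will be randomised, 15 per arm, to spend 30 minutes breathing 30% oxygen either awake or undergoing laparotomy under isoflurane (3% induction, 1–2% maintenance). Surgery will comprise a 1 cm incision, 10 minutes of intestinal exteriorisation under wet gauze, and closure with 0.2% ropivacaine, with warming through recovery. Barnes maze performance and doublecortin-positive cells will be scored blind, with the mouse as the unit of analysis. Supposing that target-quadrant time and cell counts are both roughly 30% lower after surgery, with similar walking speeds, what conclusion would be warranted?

Both arms breathe 30% oxygen, but that doesn't guarantee equal blood oxygenation, since isoflurane depresses breathing and old mice have less reserve. To explain a lasting 30% deficit in both memory and immature neurons, though, hypoxaemia would probably have to be marked and sustained in much of the surgical group. That is unlikely during 30 minutes at 1–2% isoflurane with supplemental oxygen, and the oxygen level is too modest for toxicity to be a credible alternative. Mild respiratory changes are also part of undergoing anaesthesia and surgery, so they belong within the effect you are estimating.

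Another possibility is that operated mice perform poorly because they are sore or sluggish. A motor problem large enough to cut target-quadrant time by nearly a third should show up as slower walking, and your speeds are similar. Difficulty moving around the maze would also not account for the lower cell counts. Fasting and inspired oxygen are matched, so neither offers a competing explanation.

Provided the confidence intervals exclude no effect, you could conclude that laparotomy under isoflurane, as delivered here, impairs spatial memory performance and reduces doublecortin-positive immature neurons by roughly 30% in aged male mice at the time tested, consistent with reduced hippocampal neurogenesis. Randomisation supports stating that causally. The result applies to the combined exposure, as you intended, and does not establish that the fall in neurogenesis caused the memory deficit.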